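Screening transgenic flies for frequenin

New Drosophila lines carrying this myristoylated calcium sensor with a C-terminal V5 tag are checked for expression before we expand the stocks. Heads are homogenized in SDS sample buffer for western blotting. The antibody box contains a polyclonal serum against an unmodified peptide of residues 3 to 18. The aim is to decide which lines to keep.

Discarding lines with blank lanes could cost you good expressers. This serum may scarcely detect myristoylated frequenin, despite denaturation and an immunogen lacking Gly2.

1. Select lines with anti-V5, because its distant epitope should be unaffected.
2. Probe dilutions of tagged myristoylated and unmodified standards, confirmed by intact mass, with both antibodies. The warning rests on little evidence, and this serum may recognize both.
3. If the myristoylated band is much weaker at equal V5 signal, stop scoring expression with the serum, because it mostly reports unmodified protein.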